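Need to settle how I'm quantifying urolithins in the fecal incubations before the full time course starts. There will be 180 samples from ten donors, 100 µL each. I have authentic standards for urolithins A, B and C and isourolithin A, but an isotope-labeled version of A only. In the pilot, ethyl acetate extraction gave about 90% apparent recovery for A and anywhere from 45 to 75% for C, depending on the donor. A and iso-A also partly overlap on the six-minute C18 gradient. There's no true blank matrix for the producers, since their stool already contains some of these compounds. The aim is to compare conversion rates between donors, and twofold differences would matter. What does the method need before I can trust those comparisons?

The method needs separation of A from iso-A and a correction for donor-dependent losses of C. Recoveries of 45 to 75% could alone create a 1.7-fold difference, and labeled A won't correct that.

Fix the chromatography first, since the isomers share a mass and major fragments. Try a 10 to 12 minute gradient with 0.1% formic acid, rising about 1% acetonitrile per minute where they elute. Aim for a resolution of 1.5, and switch to biphenyl or PFP with methanol if necessary.

Next, spike each donor's matrix before and after extraction, subtract the unspiked background, and compare with solvent standards. This separates extraction loss from ion suppression. For losses, acidify to pH 3 and extract twice with 400 µL ethyl acetate, including about 0.1% ascorbic acid because C can oxidize. For suppression, dilute extracts five- to tenfold. Add labeled A before extraction throughout.

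You don't need a true blank. Calibrate A in solvent against its label, and calibrate B, C and iso-A by standard addition to a quenched pool from each donor, carried through extraction. Five levels, including unspiked, means 50 extra extractions, and each donor's slope then serves for their samples. Check that early and late incubation matrices give similar slopes. If all donors agree within 15%, one pooled curve will do. If C remains erratic, try precipitation with three volumes of acidified acetonitrile.

Before starting, run low, middle and high QCs on three days, aiming for bias and CV within 15%, or 20% at the quantification limit. Check freeze-thaw and autosampler stability, especially for C. Then randomize injections, with a pooled QC every ten.

For rates, fit several early points from replicate incubations, subtract no-substrate controls, and normalize to stool mass. Mix the slurry as you sample and extract the whole aliquot, since urolithins stick to solids. Set up extra slurry per donor now, so calibration doesn't consume your 100 µL samples.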